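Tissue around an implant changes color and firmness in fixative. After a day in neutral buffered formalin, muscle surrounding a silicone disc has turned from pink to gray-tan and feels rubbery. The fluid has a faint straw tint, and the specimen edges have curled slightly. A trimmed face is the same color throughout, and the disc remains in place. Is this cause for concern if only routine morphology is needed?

No, this all sounds like normal fixation. Formalin turns muscle gray-tan as it alters the pigments, and rubbery as it crosslinks proteins. The straw tint comes from a little leached blood and protein, and slight curling reflects uneven shrinkage. A uniform cut face with no soft pink center is a good sign that the fixative has penetrated throughout.

You can carry on as usual:

- Give it 24 to 48 hours in total at room temperature, in at least ten volumes of formalin. If the piece is thicker than about 5 mm, slice it and allow the second day.
- Trim to 3 to 4 mm with a fresh blade, cutting perpendicular to the disc's face so the capsule appears in true cross section.
- Hold curled pieces flat between foam pads in the cassette, without squeezing them.
- If processing is delayed, transfer the fixed tissue to 70% ethanol.

The silicone is the part to watch at the next stage. It doesn't take up wax, swells in xylene and often drops out during sectioning. If you only need the tissue, photograph the disc in place, then ease it out of the bisected specimen before processing, leaving the capsule intact. If you leave it in, an empty space lined by capsule on the slide is expected and is fine for routine morphology.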